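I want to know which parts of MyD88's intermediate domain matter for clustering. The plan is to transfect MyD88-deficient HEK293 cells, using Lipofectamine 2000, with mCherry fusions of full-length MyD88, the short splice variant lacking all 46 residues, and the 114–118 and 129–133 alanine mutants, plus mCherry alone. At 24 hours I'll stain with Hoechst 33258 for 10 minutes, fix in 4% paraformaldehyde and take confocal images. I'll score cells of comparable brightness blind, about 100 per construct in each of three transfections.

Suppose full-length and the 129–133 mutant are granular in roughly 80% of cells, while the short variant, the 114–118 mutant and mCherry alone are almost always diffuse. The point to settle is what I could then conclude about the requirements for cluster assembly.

One consideration is whether mCherry creates or suppresses the granules. It is essentially monomeric, is diffuse alone, and is shared by both the granular and diffuse fusions. To explain this pattern, it would have to interact specifically with the changes at 114–118 and the deletion while sparing 129–133. A modest general effect on MyD88 is possible, but such a selective artefact is unlikely.

Clustering also depends on concentration, so poorly expressed variants could appear defective. Comparing cells of similar brightness largely removes that explanation, and small residual differences are unlikely to turn 80% granular cells into almost none.

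The supported conclusion is that the intermediate domain is required for visible MyD88 clustering under these expression conditions, and that one or more of the native residues at 114–118 are critical, since replacing them reproduces the deletion phenotype. The native side chains at 129–133 are dispensable, and there is no endogenous MyD88 to rescue that mutant. This establishes a requirement, while leaving open whether 114–118 makes a direct contact or supports the necessary conformation, whether untested stretches also matter, and whether the granules signal.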